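Dear student,

In inflamed mouse skin, a cell can have an unlobed nucleus and several macrophage markers, yet carry the neutrophil marker Ly6G and probably belong to another lineage. Omit that stain, and macrophages get credit for its work.

Likewise, a fly genetic driver meant for GABA-releasing neurons also acts in larval insulin-producing cells, so their effects on growth could be misassigned. Both labels reach further than their names suggest. Now consider your project.

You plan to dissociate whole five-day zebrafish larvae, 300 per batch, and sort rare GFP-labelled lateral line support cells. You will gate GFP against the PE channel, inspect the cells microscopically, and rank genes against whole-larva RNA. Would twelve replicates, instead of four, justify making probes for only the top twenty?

One signal must distinguish your cells from everything else in an animal. Whatever shares it gets collected under their name, in every replicate. Here digestive cells may qualify, through autofluorescence or weak reporter activity, and neither your gate nor your microscope excludes them. Unlike miscounted macrophages, even a few can dominate, because their abundant, exclusive transcripts give large ratios while modest ones sink into background. Pancreatic enzymes can thus outrank both real markers and stress genes, and twelve replicates would only make you surer of the wrong twenty.

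Spend the next batch on a pilot. Run reporter-negative siblings through the gate, which should reveal autofluorescent entrants, and test sorted RNA for elastase, trypsin and chymotrypsinogen. If these are enriched, remove the viscera or require a second label before replicating. Then choose probes as deep as the known markers lie, even beyond rank 100, and test them in intact larvae.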